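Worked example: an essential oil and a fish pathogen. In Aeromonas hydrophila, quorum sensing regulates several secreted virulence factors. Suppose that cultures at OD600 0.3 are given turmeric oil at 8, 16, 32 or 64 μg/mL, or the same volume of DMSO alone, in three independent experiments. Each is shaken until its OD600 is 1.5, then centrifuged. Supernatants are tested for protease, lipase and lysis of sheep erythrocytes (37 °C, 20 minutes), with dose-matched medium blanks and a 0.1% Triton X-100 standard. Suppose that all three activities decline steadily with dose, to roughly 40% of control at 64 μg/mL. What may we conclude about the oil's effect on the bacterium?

The first thing I would consider is toxicity, since fewer cells secrete less. However, every culture grows fivefold, about 2.3 doublings, and is harvested at the same density. Roughly 80% of the biomass therefore forms after dosing, so a shortage of cells cannot plausibly explain a 60% loss. Slower growth could still alter secretion, and the times taken to reach OD600 1.5 would reveal it.

Oil also carries over into the assays. At most, 64 μg/mL is roughly 0.3 mM of turmerone-sized molecules, which exceeds the likely submicromolar protein concentrations, although some will leave with the pellet. Your blanks cover colour and lysis caused by the oil, but not direct inhibition. Still, similar inhibition of three different activities is less likely than reduced production, and adding oil to control supernatant would check this. Exhausting the substrate or erythrocytes would tend to hide a decline rather than create one.

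You may conclude that turmeric oil dose-dependently lowers secreted protease, lipase and haemolytic activity at matched cell density, most likely by reducing production or secretion. This is consistent with interference in quorum sensing, although establishing that mechanism would take signal measurements or a reporter assay.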